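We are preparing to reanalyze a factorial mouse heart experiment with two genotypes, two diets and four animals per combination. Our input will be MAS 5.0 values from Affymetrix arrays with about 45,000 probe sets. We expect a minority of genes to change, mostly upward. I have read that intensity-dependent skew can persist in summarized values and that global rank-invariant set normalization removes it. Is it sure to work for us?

For flattening the skew, yes. MAS 5.0 leaves stronger curvature than RMA, and when this differs among arrays it raises replicate variance, obscures real effects and yields false hits. The method straightens it, usually tightens replicates, and preserves fold changes when most responders go in one direction. It cannot certify individual genes. Hits that it removes are more likely spurious than real, though a true shift tied to abundance would be removed with them.

Process all sixteen arrays together, as follows.

First, take log2 values and exclude the control probe sets, calling the number of remaining rows N. For each row, set aside the four largest and four smallest values and average the other eight to get the reference, r.

Second, display M = x − r against A = (x + r)/2 for each array's values, x. Do likewise with the group means for your genotype and diet comparisons. Continue only if trends bend away from zero.

Third, assemble a single set of roughly 5,000 rank-invariant probe sets. One workable route is to rank within arrays, eliminate the (N − 5000)/4 rows whose ranks vary most, and repeat on the re-ranked survivors three more times. Don't shrink the set to several hundred, which makes the curves jumpy.

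Fourth, obtain each array's lowess curve, f(A), from M on that set. Start at span 0.25, verify that the line follows the points, and raise the span toward 0.5 if some intensities are thinly represented.

Fifth, interpolate the curve to every probe set and store x − f(A).

Finally, fit your factorial model to both matrices and compare replicate variance, known responders and significant genes. Some improvement in variance comes automatically with fitting, so settle important gains or losses by qPCR with external standards. Unless your initial plots are flat, use the corrected matrix for the genotype, diet and interaction tests.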